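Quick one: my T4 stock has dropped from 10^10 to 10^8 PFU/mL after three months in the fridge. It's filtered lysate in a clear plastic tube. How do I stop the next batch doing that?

Store the next batch in SM buffer, in glass, in the dark at 4°C. T4 normally keeps for years that way. The likeliest culprits are adsorption to the plastic and a poor storage medium, with light contributing if your fridge has a glass door.

After clearing and filtering the lysate, precipitate it overnight in the cold with 10% PEG 8000 and 0.5 to 1 M NaCl. Spin at about 10,000 g for 20 minutes and resuspend gently in SM (50 mM Tris pH 7.5, 100 mM NaCl, 8 mM magnesium sulfate, 0.01% gelatin). For less work, just add 10 mM magnesium sulfate and 0.01% gelatin to the filtrate. Either way, keep it concentrated in a tightly capped, foil-wrapped vial, away from the back wall where it could freeze.

Before discarding the old stock, titre it again with fresh host and diluent, since a hundredfold drop is unusual for T4 and could be an assay problem. If it's real, there's still plenty to grow the new batch from.

Titre that one at the start, at a week and at a month, and keep single-use backups in 15 to 20% glycerol at -80°C, thawing one to check recovery.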